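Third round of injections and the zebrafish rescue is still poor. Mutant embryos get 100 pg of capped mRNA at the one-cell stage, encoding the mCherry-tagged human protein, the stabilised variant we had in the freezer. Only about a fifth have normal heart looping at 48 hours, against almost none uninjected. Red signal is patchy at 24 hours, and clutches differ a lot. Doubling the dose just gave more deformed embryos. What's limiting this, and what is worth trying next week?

My best bet is uneven delivery, compounded by a narrow dose window because the stabilised protein is toxic in excess. Next week I'd try these, in order:

- Make fresh mRNA and check it on a gel. Inject a calibrated 1 nl with phenol red into the early one-cell cytoplasm.
- Compare stabilised and wild-type versions at 25, 50 and 100 pg in split clutches, including uninjected controls.
- Test untagged human and zebrafish mRNAs, since the tag or species could limit activity.

Sort for even fluorescence at 24 hours, score blind, then genotype. Rescue in evenly red embryos points to delivery, while deformed wild-type siblings indicate toxicity.

If even expression still fails, the protein may be needed later than the mRNA supplies it, so use a tissue-specific Tol2 transgene.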